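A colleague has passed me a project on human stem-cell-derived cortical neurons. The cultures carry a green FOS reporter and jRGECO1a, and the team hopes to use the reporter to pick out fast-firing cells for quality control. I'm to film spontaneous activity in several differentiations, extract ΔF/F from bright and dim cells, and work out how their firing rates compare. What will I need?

Above all, I need to know what one spike looks like in each group. Fos-marked neurons in young mouse CA1 slices, filled with Cal-590 dextran at room temperature, produce lower peaks than unmarked ones at matched spike counts. Human cultures with a protein indicator may or may not do likewise. If they do, a single conversion could make a useful reporter look useless, and filming more wells wouldn't help. Nor can I take comfort from matching decays, since those are similar in the slices too.

I'll book the patch rig and record neighbouring bright and dim cells from several independent differentiations while imaging. Medium, temperature, indicator, optics and timing relative to reporter induction should match the real assay. Each cell gets 4-ms current pulses at 50 Hz to produce 1, 3, 5, 7 and 9 spikes.

Then I'll compare peak ΔF/F per recorded spike, integrated ΔF/F per recorded spike, and the proportion of spikes our software retrieves at the movies' noise level. That tells me whether there's a bias, though not where it comes from. If everything agrees with tight confidence intervals, I can keep common settings for that setup and timing.

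If not, I'll start by rescaling. I'll define g as bright-cell integrated signal per spike over dim-cell integrated signal per spike. The movies' bright-to-dim ratio of integrated ΔF/F per second, divided by g, estimates relative firing. I can't present this as a validated correction. It relies on nearly linear summation and on g being the same during filming, which may fail for movies taken before the reporter is induced. I'll propagate uncertainty across differentiations and show a range if g moves with train length.

Cell-attached spike counts would answer the question directly as well. If I can't get any rig time, I'll report transient rate, height, duration and area, and hold off approving the reporter as a marker of fast firing.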